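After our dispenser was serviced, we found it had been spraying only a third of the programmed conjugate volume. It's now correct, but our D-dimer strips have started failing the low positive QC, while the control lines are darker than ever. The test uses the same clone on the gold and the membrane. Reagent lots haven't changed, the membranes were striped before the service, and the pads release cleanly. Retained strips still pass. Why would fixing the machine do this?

Your assay was most likely optimised, unknowingly, at a third of the programmed dose, and it now has too much conjugate. D-dimer offers essentially two copies of the epitope, and your sandwich needs one for the gold and one for the membrane. With three times the conjugate, more molecules can have both sites occupied before they reach the test line, so they pass straight through. Any free antibody in the conjugate makes this worse, but it can happen with washed conjugate too. The low positive fails first because it has the least margin, while the control line simply catches more gold and gets darker.

Some same-clone assays improve with more conjugate, so check this on your own strips. Spray pads at one sixth, one third, one half, two thirds and all of the current volume, using the same conjugate and membrane lots. Run about five of each with the negative and low positive, alongside retained strips. Compare the test line intensity itself, because if your QC uses a test to control ratio, the darker control could cause a failure on its own. For an answer today, swap pads between retained and failing strips and see whether the failure follows the pad.

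The larger volume also brings three times the sugar, surfactant and blocker, which could alter flow or binding even with clean release. So include conjugate diluted threefold in its spray buffer and applied at the full volume. If that passes, the conjugate dose was responsible. If only the smaller volume passes, look at the additives or incomplete drying. Should neither restore the line, check for cleaning fluid left from the service and flush the tubing thoroughly.

I expect the fix will be to program the volume you were really delivering before, then confirm it across your QC range, including a very high sample, since less conjugate gives less protection against the hook effect. Hold the affected lots, record the true dose in the specification, and weigh a test dispense before each run. Control the antibody loading on the gold as well, since raising it can weaken the line in the same way, and titrate loading and dose together if you need more margin. Longer term, a second clone against a different epitope may make the dose less critical.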